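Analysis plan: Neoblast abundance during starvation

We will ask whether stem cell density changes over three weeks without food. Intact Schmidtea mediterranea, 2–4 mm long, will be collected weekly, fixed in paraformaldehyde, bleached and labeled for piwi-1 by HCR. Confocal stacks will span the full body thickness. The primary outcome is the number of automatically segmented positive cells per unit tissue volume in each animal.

Because faint internal cells would go uncounted, all bleached specimens will receive DEEP-Clear S1 (30 minutes, 37°C), which substantially raises cell brightness and labeling at depth. We will omit proteinase K, since it mostly aids penetration and does not improve on S1. Probe washes will run at room temperature, approximately tripling signal relative to 37°C, with irradiated and no-probe animals as specificity controls. Mounting will use ProLong Glass, as Scale S4 destroys the signal. Densities will be compared only after automated counts agree with manual counts in the deepest planes.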